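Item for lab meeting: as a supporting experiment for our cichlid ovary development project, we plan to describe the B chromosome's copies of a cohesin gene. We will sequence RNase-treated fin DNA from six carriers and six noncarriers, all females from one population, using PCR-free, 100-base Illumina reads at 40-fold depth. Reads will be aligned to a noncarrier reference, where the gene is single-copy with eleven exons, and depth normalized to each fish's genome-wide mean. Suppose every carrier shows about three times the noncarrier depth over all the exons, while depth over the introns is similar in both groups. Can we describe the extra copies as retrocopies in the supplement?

Threefold depth against a diploid baseline gives us about four extra copies of the exons, apparently without introns. A reverse-transcribed mRNA would produce that pattern. RNA carryover is not a credible alternative in RNase-treated DNA libraries, and PCR-free preparation limits GC bias, which both groups would share anyway. Sex and population are matched, and any normalization shift from the B chromosome would affect exons and introns alike.

To get from there to retrocopies, however, we must assume that extra introns would have shown up if they existed. We only count reads that align to a reference lacking the B chromosome. Suppose the B acquired the whole gene long ago, introns included. Selection on a cohesin protein could preserve its exons while the introns accumulated substitutions, indels and transposons. Exonic reads would still align to the ordinary gene, while intronic reads would be clipped, lost or placed elsewhere. We would see tripled exons and unchanged introns in all six carriers, from copies that retain every intron.

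That requires substantial divergence, since aligners tolerate several mismatches per 100 bases. A young duplicate would not behave this way, but we have been given nothing that dates these copies, so we cannot dismiss it.

Fortunately, the two structures predict different sequences at the exon edges. Reads from a retrocopy will run directly into the next exon, whereas reads from a diverged duplicate will continue into intron-like sequence. With roughly 80-fold extra coverage, we expect dozens of informative reads at each of the ten junctions in each carrier. We can find them by aligning the existing raw reads to the spliced transcript, with no new sequencing.

On depth alone, we would run a real risk of misnaming old genomic duplicates, even in a supplement. We should call them retrocopies only if that alignment shows abundant exon-to-exon junction reads specific to carriers. Until then, we can describe them as B-associated extra copies of the exonic sequence.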